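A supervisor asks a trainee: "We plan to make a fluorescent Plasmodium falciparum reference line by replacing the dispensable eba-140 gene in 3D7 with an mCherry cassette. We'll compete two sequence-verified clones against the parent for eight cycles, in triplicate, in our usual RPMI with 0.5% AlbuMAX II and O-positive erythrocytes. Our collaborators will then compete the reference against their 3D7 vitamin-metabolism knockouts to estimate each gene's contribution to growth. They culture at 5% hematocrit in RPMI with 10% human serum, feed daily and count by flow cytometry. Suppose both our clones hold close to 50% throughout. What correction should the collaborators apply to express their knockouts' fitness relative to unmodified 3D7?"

If both clones hold near 50% for eight cycles, I'm tempted to say that no correction is needed. Two sequence-verified clones agreeing makes a chance background mutation an unlikely explanation, and the assay is reasonably sensitive: a 5% cost per cycle would take a clone from 50% to about 40%. So I would accept that losing EBA-140 and making mCherry together cost little in our cultures.

But the number the collaborators need is the reference's fitness relative to 3D7 in their cultures. We use AlbuMAX, while they use human serum and presumably different blood donors. Within a flask, both competitors share the medium, hematocrit and feeding, so those matter only if the reference responds to them differently from its parent. I see no particular reason for it to have different vitamin needs.

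I do see a reason for it to invade differently. EBA-140 binds glycophorin C, and it is dispensable because other invasion pathways can cover for it. How fully they do so can depend on the erythrocytes' receptors and condition, and plausibly on serum and culture handling. The vitamin knockouts all retain EBA-140, so each competition would compare invasion repertoires as well as vitamin metabolism. I don't know that their conditions would expose a cost, but our experiment cannot exclude one. If the reference lost 5% per cycle there, a knockout with a real 5% defect would look neutral. Replication would not reveal this, because every comparison would carry the same offset.

I therefore can't supply a correction from our result, and assuming zero risks biasing every estimate. The collaborators should compete the reference against their unmodified parental 3D7 alongside the knockouts, using the same serum and blood. They should then multiply each knockout's per-cycle fitness relative to the reference by the reference's fitness relative to 3D7 measured there.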